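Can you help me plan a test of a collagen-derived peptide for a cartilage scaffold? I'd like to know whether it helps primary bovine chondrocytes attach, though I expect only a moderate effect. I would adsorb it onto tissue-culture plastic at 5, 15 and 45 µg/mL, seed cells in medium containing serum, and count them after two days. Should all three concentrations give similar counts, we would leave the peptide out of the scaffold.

Hold off on that decision rule. Non-neuronal cells in sparse, serum-free chick sensory cultures attach almost equally over a fiftyfold coating range of the adhesion protein ALCAM, but respond to its density once it is tethered on a nonstick background. If chondrocytes on plastic do likewise, level counts would cost you a useful peptide.

Even the chick result differs between labs, so let your own plate show whether it carries over. Add untouched wells, wells with any underlayer alone, and a series descending to 0.01 µg/mL. Include laminin or another coating you know these cells bind as a positive control. Keep your usual serum and two-day endpoint.

A clear, dose-related advantage over the blanks means ordinary coating will serve. If the blanks are empty and only the positive control works, look into the peptide's binding and activity.

If the blanks do as well or better regardless of dose, confirm that the peptide adsorbed. The first remedy to try is linking it to a surface blocked with polyethylene glycol, making sure the peptide-free version stays empty for both days in serum. Base your scaffold choice on that comparison.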